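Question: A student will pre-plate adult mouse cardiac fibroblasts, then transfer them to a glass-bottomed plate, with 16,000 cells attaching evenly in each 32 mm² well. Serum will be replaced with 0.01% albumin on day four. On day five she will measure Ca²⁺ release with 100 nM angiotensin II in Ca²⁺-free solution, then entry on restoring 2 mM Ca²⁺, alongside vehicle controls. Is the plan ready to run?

Model answer: Several days of culture precede a brief test, and cells can retain a state acquired during such an interval. For these fibroblasts, about five days of sparse growth on glass produces myofibroblast-like cells with weak release and entry that may be undetectable. A modest number such as 16,000 would invite that outcome on a large coverslip.

The effect requires time spent at low local density, however, and these cells will have none on the glass. Dividing 16,000 by 32 gives 500 cells/mm² from attachment onward, comfortably above the working target of about 300.

The plan is ready. She should seed the wells in the ordinary way, change the medium on schedule, and record release and entry against her vehicle controls.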